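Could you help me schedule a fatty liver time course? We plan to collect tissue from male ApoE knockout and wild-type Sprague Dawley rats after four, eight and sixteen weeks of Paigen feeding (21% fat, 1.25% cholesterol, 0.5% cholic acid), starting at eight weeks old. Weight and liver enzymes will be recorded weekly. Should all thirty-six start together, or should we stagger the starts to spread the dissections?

Both calendars assume that animals with a defect in transporting a nutrient can live for months on an excess of it. Material that cannot be cleared builds up in the circulation, and the first organ to fail may be one that nobody is watching.

You will be watching the liver, while lipid accumulates in the knockouts' blood and may injure their lungs. Even your earliest collection could come too late. You would be left with no knockout series, or with a few unusually tolerant survivors that misrepresent the genotype.

Wild-type rats withstand this diet for months, but ApoE knockouts can all die in the first two weeks, apparently of pulmonary edema. Lipid overload is the probable cause. They are often simply found dead, so neither weights nor liver enzymes can be trusted to alert you. The outcome is not consistent across laboratories, which makes a local check necessary.

If chow won't answer your question, put a pilot of at least four weeks at the front of the calendar. Give a few knockouts a milder formula, perhaps one with 15% fat, and hold the others on chow. Arrange twice-daily checks of breathing and activity, weekends included, and euthanize any rat struggling to breathe. Sample lipids before feeding, near day five and weekly, stopping the diet if they continue to soar. Book staggered starts, each containing both genotypes, once a diet has passed.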